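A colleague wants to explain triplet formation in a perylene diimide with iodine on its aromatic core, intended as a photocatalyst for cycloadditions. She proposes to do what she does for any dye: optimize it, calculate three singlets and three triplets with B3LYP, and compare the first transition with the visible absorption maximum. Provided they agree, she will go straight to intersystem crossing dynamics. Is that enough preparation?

Agreement with the visible band would test only a local ring excitation. In gas-phase core-iodinated BODIPYs, B3LYP passes that test while placing the iodine lone-pair (n,π*) states more than 1 eV too low. These excitations move charge from iodine to the ring, and a functional with little exact exchange underestimates their energy. Together with the C–I σ* states, they supply the strong spin–orbit coupling.

Whether perylene diimides share the error is unsettled, so she should treat it as a possibility worth one small comparison. At a single geometry, she should calculate ten excited singlets and ten triplets with both B3LYP and Tamm–Dancoff BHLYP. She should pair them by orbital character, locate the iodine states and inspect their couplings to the low states.

Her low-state benchmark is probably enough if the iodine states turn up and either agree or couple weakly. If the error carries over, she should expect strongly coupled states lying around 1 eV lower with B3LYP. On seeing that, she should run ADC(2), adopt the functional that best reproduces those states and include them in her dynamics.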